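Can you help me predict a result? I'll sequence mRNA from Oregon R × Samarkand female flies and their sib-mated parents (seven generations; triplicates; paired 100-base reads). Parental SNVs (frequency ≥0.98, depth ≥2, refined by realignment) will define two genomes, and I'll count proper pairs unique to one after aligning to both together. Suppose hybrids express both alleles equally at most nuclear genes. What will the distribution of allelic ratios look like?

The ratios could be displaced if one parent's reads mapped more readily. That mainly happens with a single reference, where one allele carries more mismatches. Here each allele has its own matching genome, and pairs that fit both equally are dropped, so the two are treated essentially symmetrically. Miscalled SNVs at very low depth, residual heterozygosity or unmodelled indels can skew individual genes. To move the centre, though, they would have to be widespread and consistently favour one strain, and well-expressed genes will have parental coverage far above your minimum.

The remaining spread is mostly sampling noise. The standard deviation of the allelic fraction is roughly 0.11 with 20 informative pairs, 0.05 with 100 and 0.016 with 1,000, plus some variation between replicates. Females carry both parental X chromosomes, so X-linked genes behave like autosomal ones, while any informative mitochondrial genes will be maternal.

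Expect a single, roughly symmetric peak at an Oregon R fraction of 0.5 (log2 ratio of zero), narrowest for well-covered genes, with thin tails containing the genuinely imbalanced ones.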